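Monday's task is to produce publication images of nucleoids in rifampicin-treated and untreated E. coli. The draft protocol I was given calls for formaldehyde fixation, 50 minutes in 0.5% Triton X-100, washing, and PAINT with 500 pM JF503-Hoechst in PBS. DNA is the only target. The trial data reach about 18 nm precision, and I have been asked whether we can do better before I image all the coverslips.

What catches my eye is JF503-Hoechst sitting in PBS. Of the three JF–Hoechst conjugates, it has the most to gain from Tris with cysteamine (MEA). Plain saline looks sensible when binding does the switching, but it leaves this dye unnecessarily dim. I can hope for something near 12 nm, which is worth about twice the photons.

I am rewriting that line as 100 mM Tris, 100 mM MEA and 10 mM NaCl, made fresh and titrated to pH 8.0 with the MEA already in. Oxygen removal is unnecessary.

Will the thiol chop up the events? It shouldn't, as binding times are similar in the two solutions. To be sure, I'll film one untreated field in each, with three washes separating the runs and matching HILO settings of 25 ms and 2 kW/cm². I want higher photons per frame and better nearest-neighbour precision before any merging, along with comparable durations and no decline in localisation rate.

Then both treatment groups get the new buffer. In the write-up I'll credit the complete recipe, because pH, salt and buffer species change too.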